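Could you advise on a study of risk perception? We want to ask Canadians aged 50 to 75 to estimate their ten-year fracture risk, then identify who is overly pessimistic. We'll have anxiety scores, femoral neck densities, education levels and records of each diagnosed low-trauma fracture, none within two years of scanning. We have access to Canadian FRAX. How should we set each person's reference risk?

Look at where your reference treats different people as interchangeable. An estimate drawn from a mixture can badly misdescribe one of its ingredients. In mouse choice experiments, for instance, inattentive runs of picking one side are pooled with attentive trials, masking the attentive animal's tendency to switch after an error.

FRAX does its pooling in the prior-fracture question, which ignores site and number. People with vertebral or multiple fractures are your masked group, and their output is too low even with bone density included. Someone who judges her risk correctly could therefore be scored as a pessimist.

Start with FRAX, including density and prior fracture, then correct it by history. Disregard fractures of the skull, neck, hands, ankles and feet. If two or more remain, multiply major osteoporotic fracture probability by 1.3 and hip probability by 1.7. For one clinical vertebral fracture, apply only the 1.3. Make no change for any other single fracture, including the hip. These factors come from one largely female registry, so score pessimism against the corrected values and keep the originals for a sensitivity analysis.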